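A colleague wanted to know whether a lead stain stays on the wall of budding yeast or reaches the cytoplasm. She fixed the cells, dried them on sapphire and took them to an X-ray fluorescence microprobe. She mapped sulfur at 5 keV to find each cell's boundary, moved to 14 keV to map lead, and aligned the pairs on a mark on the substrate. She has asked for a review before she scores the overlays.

These overlays cannot yet establish that lead entered the cytoplasm. Even fixed, dried cells can shrink during a 5 keV scan, plausibly because the dose is roughly ten times that at 14–15 keV for equal fluence. Stain on a contracted wall would then fall inside the earlier boundary. Aligning on the substrate removes drift but leaves this deformation.

She should repeat the measurement on unexposed cells in the opposite order. After photographing them, she should finish every 14 keV lead map, saving full spectra. Only then should she map at 5 keV, using the shortest dwell that outlines a spare cell clearly.

Lead Mα also overlaps sulfur Kα, so phosphorus is the safer outline wherever the maps do not align.

For the existing data, she can compare that outline with the zinc edge in the lead scan. A gap larger than about a beam width makes the overlay unreliable.

Shrinkage has not been seen consistently across labs, so she should photograph the cells again afterwards and measure whether hers changed.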